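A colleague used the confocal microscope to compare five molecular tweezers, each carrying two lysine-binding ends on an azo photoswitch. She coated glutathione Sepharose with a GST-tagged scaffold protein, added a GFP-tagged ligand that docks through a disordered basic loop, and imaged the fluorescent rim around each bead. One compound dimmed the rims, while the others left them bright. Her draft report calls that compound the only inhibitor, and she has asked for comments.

The bright rims do not establish inactivity. Imaging still relies on Sepharose, which these tweezers can coat, possibly losing free compound or attaching ligand directly. Her hit may just be the one that stays dissolved. She should mix scaffold-free beads with ligand and each compound. Persistent yellowing or compound-dependent rims would invalidate the assay for that compound.

The comparison belongs in a fluorometer. She should preincubate 50 nM Cy5-labelled loop peptide with solvent or 20 µM tweezer, treating each isomer separately, and follow anisotropy as scaffold is added. Scaffold comes last because a tight complex may survive later competition. Its stock must contain equal concentrations of peptide and tweezer to those in the cuvette.

She can obtain KD from r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), where S = F + x + KD, F is total peptide, x is total scaffold, and r0 and rmax are the unbound and bound anisotropies. A reproducible increase over the solvent KD identifies a blocker, once intensity, free-dye and aggregation checks exclude artefacts. Curves lacking plateaus cannot support a fine ranking.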